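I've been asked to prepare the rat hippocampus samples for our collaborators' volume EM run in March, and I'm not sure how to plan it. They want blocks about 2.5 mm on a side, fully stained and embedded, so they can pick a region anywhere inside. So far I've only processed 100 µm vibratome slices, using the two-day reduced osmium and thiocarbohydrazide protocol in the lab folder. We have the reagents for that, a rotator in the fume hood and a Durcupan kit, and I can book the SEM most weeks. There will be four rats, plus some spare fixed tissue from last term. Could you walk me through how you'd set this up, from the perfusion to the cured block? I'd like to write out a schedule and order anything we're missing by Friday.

Use a large-block protocol, because your slice method will leave the centre unstained. I'd follow Song, Feng and Helmstaedter (Nature Methods, 2023), allowing two to three weeks per batch. Check these planning figures against their protocol for your block size.

1. Perfuse with a brief buffer flush, then about 300 ml of 2.5% paraformaldehyde and 1.25% glutaraldehyde in cacodylate with 2 mM calcium chloride. Postfix overnight at 4 °C.
2. Cut and photograph the blocks, fix for another day and wash thoroughly.
3. Stain in buffered 2% osmium for about 24 hours, then wash in buffer.
4. Give them buffered 2.5% ferrocyanide for 17 to 22 hours at room temperature. Separating this from the osmium improves penetration. Short baths can leave gradients, but ferrocyanide can also remove osmium from the surface inward, and very long baths can damage tissue.
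5. Follow with buffered osmium for three hours, 4% pyrogallol overnight and aqueous osmium for six hours. Wash between steps, using water around the pyrogallol, which avoids thiocarbohydrazide's gas bubbles.
6. Wash, then stain in 2 to 4% uranyl acetate overnight at 4 °C and for two hours at 50 °C.
7. Wash, dehydrate through ethanol into dry acetone, and infiltrate with 25, 50, 75 and 100% resin over four to five days.
8. Cure for two to three days, at 70 °C for Spurr's or 60 °C for Durcupan.

By Friday, order pyrogallol and extra osmium, budgeting 5 ml per block per bath, and check your fixative, cacodylate and uranyl acetate stocks. Ask your collaborators about resin first: Spurr's infiltrates more easily, but they may prefer Durcupan for FIB-SEM.

Run the spare tissue at full size now, then cut through the middle and compare edge and core in the SEM. A pale core calls for longer staining, and a soft one for longer dehydration and infiltration. If the rim is pale or crumbling, try a shorter ferrocyanide bath. Judge mainly the evenness of staining, since storage may have affected ultrastructure.

Next, process one rat, and do the other three once it passes. Aim to finish by early February, keeping the opposite hippocampi in fixative as backups.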